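Warmed to 37°C, a solution of Triton X-114 separates into two phases, and lipid-anchored proteins collect in the detergent-rich one. Aggregated proteins partly stay behind, probably with their anchors turned inward, unless first unfolded with guanidine. An attached group has to be exposed before it can be detected.

**Exercise**

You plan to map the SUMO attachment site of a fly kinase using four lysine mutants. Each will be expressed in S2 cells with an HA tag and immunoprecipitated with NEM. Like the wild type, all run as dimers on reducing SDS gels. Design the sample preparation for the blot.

**Solution**

Here too, an attached group is sought on molecules that remain stuck together and may enclose it. SUMO matches the anchor, and the dimer matches the aggregate. Every construct might look negative, leaving the informative mutant indistinguishable from the rest.

Blotting does not guarantee exposure, since an SDS-resistant dimer can display its tag yet conceal SUMO. The treatment here is prolonged incubation in reducing 2× SDS loading buffer. Explore 5–60 minutes at 95°C, keeping a conventionally prepared reference, and use anti-HA to verify that each construct's dimer becomes monomer. Then probe the released monomers for SUMO, scoring a mutant as negative only if it dissociated and the wild type gives a signal.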